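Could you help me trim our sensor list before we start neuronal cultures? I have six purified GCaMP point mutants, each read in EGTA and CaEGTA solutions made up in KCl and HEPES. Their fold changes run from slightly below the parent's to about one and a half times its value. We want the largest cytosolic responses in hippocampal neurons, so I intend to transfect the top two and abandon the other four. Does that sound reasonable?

Millimolar magnesium, which neurons contain and your solutions lack, can raise a GCaMP's calcium-free fluorescence severalfold while sparing its saturated signal. One mutation can greatly change this, so your best sensor could be among those four. Keep all six for now. Reread them and the parent at equal concentration and cytosolic pH, in zero and saturating calcium, with and without 1 mM free Mg²⁺, allowing for chelation. Shortlist by the saturated-to-calcium-free ratio with magnesium. Few sensors have been examined this way, so confirm the order in your neurons.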